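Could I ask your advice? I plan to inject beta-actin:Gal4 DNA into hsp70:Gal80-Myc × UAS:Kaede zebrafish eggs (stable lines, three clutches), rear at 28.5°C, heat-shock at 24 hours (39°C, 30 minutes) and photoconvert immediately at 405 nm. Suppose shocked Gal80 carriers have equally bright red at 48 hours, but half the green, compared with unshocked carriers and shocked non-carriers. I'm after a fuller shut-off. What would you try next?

The obvious reading is that Gal80 works, but one pulse doesn't supply enough of it for long enough. Red reports Kaede made before conversion, so equal red says the groups started with similar expression despite mosaic injection. Green reports what appeared afterwards, and its fall requires both the transgene and the shock. That would point me towards more Gal80.

What could undo that? Gal80 takes time to accumulate, and it cannot stop translation of Kaede mRNA already present. Some green will therefore appear even if transcription is soon blocked completely. If that carry-over accounted for the whole remaining half, extra shocks would gain you little. It would take a message that kept producing protein for a good part of the day, which is possible, and I don't know its lifetime in your line. On the other hand, hsp70 transcription subsides soon after cooling, while beta-actin keeps supplying Gal4, so escape from repression is also plausible. A single reading at 48 hours adds these two sources together.

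I would compare your single shock with 30-minute shocks repeated roughly every 6 to 8 hours, treating non-carriers identically. In some embryos from each group, photoconvert again at 36 hours and measure the green made by 48 hours.

So Gal80 inhibition holds, and repeated shocks are the sensible next step. If they reduce late green, use them. If one shock already leaves little late green, the residue is mostly carry-over, and you should shock earlier or convert later.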